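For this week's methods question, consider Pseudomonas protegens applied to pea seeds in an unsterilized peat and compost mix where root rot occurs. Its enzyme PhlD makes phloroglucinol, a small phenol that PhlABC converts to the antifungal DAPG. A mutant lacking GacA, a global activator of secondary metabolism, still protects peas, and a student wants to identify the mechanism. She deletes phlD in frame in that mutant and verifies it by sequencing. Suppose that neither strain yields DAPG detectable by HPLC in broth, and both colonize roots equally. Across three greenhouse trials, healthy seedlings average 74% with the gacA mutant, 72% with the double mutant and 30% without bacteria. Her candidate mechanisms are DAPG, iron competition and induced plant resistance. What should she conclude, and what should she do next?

I see 44 percentage points of protection with the gacA mutant and 42 with the double mutant, so about 95% survives the deletion. Without the trial variation I cannot exclude a small loss, but PhlD is evidently dispensable for most of it. Equal colonization removes a population explanation, and an in-frame deletion makes polarity unlikely.

Can I cross off DAPG, then? The broth result helps little, because regulation on a seed may differ, and the double mutant would have no precursor there anyway. The deletion seems stronger, but it removes only the internal supply of phloroglucinol. PhlABC remains, and a small phenol can enter from outside. I know that microbial breakdown of flavonoids and tannins can yield phloroglucinol, and unsterilized peat and compost offer both plant phenolics and degraders. Resident pseudomonads might supply it too. Both strains could then make similar amounts of DAPG and protect equally.

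Would there be enough? Ten micromolar DAPG in ten microlitres around a seed is only 0.1 nanomole, requiring about 13 nanograms of phloroglucinol. Even allowing a hundredfold more for diffusion and consumption, I need only about a microgram. I cannot dismiss that supply in such an organic mix. The poor health of untreated seedlings does not exclude it either, since they lack the dense inoculum that would do the converting.

The better objection is that losing GacA should also depress PhlABC. That makes me think DAPG is the less likely explanation, but residual expression on roots was the very reason to delete phlD, so I cannot now assume it is zero. Iron competition is attractive because Gac mutants often overproduce siderophores, yet nothing here separates it from induced resistance.

She should conclude only that protection does not require the strain's own phloroglucinol synthesis. Next she should delete phlABC in the double mutant and compare the two in the same unsterilized mix. Lost protection, restored by complementation, would point to conversion of borrowed precursor. If protection persists, as I rather expect, she can set aside DAPG made by her strain and turn to iron.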